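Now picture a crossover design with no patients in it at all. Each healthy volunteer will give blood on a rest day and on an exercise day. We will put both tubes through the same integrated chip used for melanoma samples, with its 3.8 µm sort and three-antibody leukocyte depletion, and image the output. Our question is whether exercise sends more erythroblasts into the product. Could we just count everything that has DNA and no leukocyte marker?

You would mostly be counting bare nuclei. When healthy blood is enriched this way, they are the commonest DNA-positive background, about half of it, and erythroblasts trail far behind. Your dye stains a nucleus with or without its cell.

So give those nuclei their own stain, concanavalin A. An event that binds it and lacks CD45/CD16, glycophorin A and CD41 goes in the bare nucleus bin. Do that first for both visits. Then compare rest with exercise using the nucleated events that show glycophorin A and none of the other three.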